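Fluorine-18 labelling is meant to attach a radioactive atom to a molecule and leave the rest alone. With protected amino acid esters, however, base in the heated mixture can also scramble the molecule's handedness, so the product contains an unwanted mirror image.

Crystallographers use a kinase to add phosphate to a peptide tethered to its binding partner. The enzyme probably modifies the tether too, which can then occupy the binding groove and be mistaken for the peptide. In both cases, a step trusted with one change makes another.

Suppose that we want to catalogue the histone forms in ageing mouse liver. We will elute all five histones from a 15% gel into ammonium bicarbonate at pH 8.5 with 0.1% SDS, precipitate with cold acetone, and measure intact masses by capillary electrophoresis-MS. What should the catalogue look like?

Here too, a preparative step can react with its sample, making originals look scarcer and more varied. Base probably condenses acetone into products that attach to protein. Expect satellites spaced by +98 Da which, like the mirror image and the modified tether, come from the preparation but could be catalogued as liver biology. Separately, acetone favours H4 and can leave H1 undetectable. Neither ice nor haste is a reliable cure, so change the precipitant.

1. Add 33 µL of 100% (w/v) trichloroacetic acid dropwise per 100 µL of eluate, giving about 25%. This retains H1.
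2. Ice for 30 minutes, then spin at 10,000 × g for 10 minutes at 4 °C.
3. Wash the acidic pellet twice with 500 µL of ice-cold acetone.
4. Remove all acetone by drying before adding basic buffer.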